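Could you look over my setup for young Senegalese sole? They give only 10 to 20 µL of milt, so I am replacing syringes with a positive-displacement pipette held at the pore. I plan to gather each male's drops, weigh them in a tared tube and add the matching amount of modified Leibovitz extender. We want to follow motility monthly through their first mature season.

Put the extender in the pipette tip before you collect. Whatever the instrument, urine almost inevitably accompanies sole milt and appears to trigger the sperm, so minutes spent weighing it undiluted reduce motility and keeping time.

Using a tip with room to spare, take up 40 µL of extender, leaving no air at the opening. Aspirate each emerging drop directly into it, urine and all, and mix gently. Only then measure the total and subtract 40 µL to find the yield. Bring the extender up to four times that yield, chill the sample and read motility promptly.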